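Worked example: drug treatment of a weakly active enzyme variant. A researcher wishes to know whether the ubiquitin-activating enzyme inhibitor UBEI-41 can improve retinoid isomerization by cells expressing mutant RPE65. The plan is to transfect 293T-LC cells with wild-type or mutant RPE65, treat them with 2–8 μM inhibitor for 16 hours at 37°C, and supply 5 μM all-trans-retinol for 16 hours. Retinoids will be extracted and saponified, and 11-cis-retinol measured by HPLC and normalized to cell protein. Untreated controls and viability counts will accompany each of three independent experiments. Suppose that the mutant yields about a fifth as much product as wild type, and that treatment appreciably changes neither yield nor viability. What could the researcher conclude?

The researcher could conclude that 2–8 μM UBEI-41, on this schedule, does not appreciably improve isomerization by cells expressing this mutant, which stays at about a fifth of the wild-type yield.

The assay could have revealed a useful improvement. The mutant's product is measurable, and the wild-type yield shows that the cells can make at least five times more. Saponification recovers product stored as retinyl esters, so a gain would not be hidden in that pool. Toxicity could mask a benefit if treatment killed cells, but viability is unchanged and yields are normalized to protein.

The result does not say why treatment failed. These doses are modest for this inhibitor and may have left much ubiquitination intact. Alternatively, the mutant may have been spared from degradation but remained inactive, or its defect may be mainly catalytic. Blots for ubiquitin conjugates and RPE65 would help separate those explanations before any claim about the pathway. Whichever applies, the treatment as tested does not rescue this variant's activity.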